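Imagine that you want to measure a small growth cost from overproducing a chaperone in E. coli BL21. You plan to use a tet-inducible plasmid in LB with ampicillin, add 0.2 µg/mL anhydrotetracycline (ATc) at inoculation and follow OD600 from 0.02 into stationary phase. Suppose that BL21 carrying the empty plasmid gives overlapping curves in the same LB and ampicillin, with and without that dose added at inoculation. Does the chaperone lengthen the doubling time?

**Question 1. When can adding ATc at the start make a growth assay misleading?**

It misleads when the inducer slows cells carrying the vector alone. This happens in E. coli CFT073 in LB with empty pASK-IBA3plus or pASK-IBA5plus and 0.2 µg/mL ATc. A gap between induced and uninduced cultures then includes an effect unrelated to the inserted gene. Plasmid-free CFT073 is not significantly affected, so the informative control is the empty-vector strain. In that system, waiting until OD600 0.5 avoids any detectable slowdown.

**Question 2. Which detail determines whether the chaperone plan should change?**

The overlapping empty-vector curves determine it. They apply to the very host, plasmid backbone, medium, antibiotic, dose and timing you intend to use. Whatever causes the slowdown in CFT073, there is no detectable counterpart under your conditions, so the plan can stand.

Waiting would also cost you sensitivity. Growth from OD600 0.02 to 0.5 is a 25-fold increase, or between four and five doublings, over which a small difference in rate can build into a visible gap.

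**Question 3. How should you run and interpret the experiment?**

1. Prepare three independent starter cultures each of the chaperone strain, the empty-vector strain and plasmid-free BL21, without inducer. Omit ampicillin for the plasmid-free cells throughout.
2. Dilute each starter to OD600 0.02 in two flasks of fresh medium.
3. Immediately add 0.2 µg/mL ATc to one flask of each pair.
4. Read OD600 at regular intervals, with the empty-vector pair serving as the routine control.
5. Fit the natural logarithm of OD600 against time over the exponential phase. The doubling time is ln 2 divided by the slope.
6. Compare the induced chaperone strain with the induced empty-vector strain.

Induce at inoculation as planned, and take a reproducibly longer doubling time as the cost of expressing the chaperone.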